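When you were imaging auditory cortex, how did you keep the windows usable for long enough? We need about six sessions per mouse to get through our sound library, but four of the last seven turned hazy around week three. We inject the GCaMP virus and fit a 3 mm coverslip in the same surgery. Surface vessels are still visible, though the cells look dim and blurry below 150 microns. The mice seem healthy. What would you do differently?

I haven't done these surgeries myself, but haze at week three with visible surface vessels most likely means dural thickening or bone regrowth. I'd first switch to a plug of two or three 3 mm coverslips bonded to a 4 or 5 mm top with optical adhesive. Fit it snugly, resting gently on the dura, and cement it to dry bone clear of the temporal muscle. Minimize drilling heat and bleeding, and ask your vet about preoperative dexamethasone, typically 2 mg/kg.

In your hazy mice, clean the glass, then image vessels filled with intravenous red dextran:

1. If deep vessels are blurry too, suspect regrowth. A z-stack will show a gap between glass and brain, and bone usually creeps in as white patches from the edge. Replacing the window sometimes rescues these.
2. If vessels are sharp but cells have filled nuclei and sluggish transients, suspect overexpression. Image farther from the injection, and dilute the virus three- to fivefold next time.
3. If blur changes with head angle, align the objective perpendicular to the glass and use ultrasound gel, since water drains off lateral windows.

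I'd also inject through a burr hole two to three weeks before implanting, or use transgenic mice, so you don't spend your clearest weeks awaiting expression. After a week or so of recovery, six daily sessions would finish before week three.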